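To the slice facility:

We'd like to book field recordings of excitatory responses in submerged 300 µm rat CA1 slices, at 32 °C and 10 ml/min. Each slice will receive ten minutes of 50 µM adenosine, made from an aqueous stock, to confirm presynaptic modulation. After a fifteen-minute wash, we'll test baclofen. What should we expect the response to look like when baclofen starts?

Reply:

Rundown through dialysis often troubles long protocols, but field electrodes leave the cells intact. Your sequence does resemble one in which a prolonged first treatment persists into the second. With the lipophilic cannabinoid WIN-55,212, ten minutes of exposure washes out poorly, probably because drug builds up in the slice. People classifying inputs with it can instead use 1 µM for two minutes, followed by about five minutes of fast washing.

That kind of retention requires a compound that partitions into lipid. Adenosine is polar, and tissue also takes it up and metabolises it quickly, so there is no reason to shorten your application.

Expect strong suppression during adenosine and a return to about baseline during the wash. We'll run the full ten minutes as requested, and measure baclofen against the usual period just before its addition.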